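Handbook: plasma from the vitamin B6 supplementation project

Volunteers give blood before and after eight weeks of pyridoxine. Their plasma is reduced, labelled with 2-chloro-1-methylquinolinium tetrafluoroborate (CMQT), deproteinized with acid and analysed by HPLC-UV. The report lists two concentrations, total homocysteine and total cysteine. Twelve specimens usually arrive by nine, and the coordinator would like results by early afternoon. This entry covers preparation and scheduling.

The peaks in this assay arise when a reducing agent frees thiols from their disulfides and CMQT attaches a UV-absorbing label to them. At pH 7.4, that labelling finishes within minutes.

Prompt injection causes trouble when the analytes include HPPTCA, the adduct of cysteine and pyridoxal phosphate. Its ring-bound sulfur takes up leftover CMQT only after acidification, needing about five hours at room temperature. This project reports only homocysteine and cysteine, however, and both are labelled before the acid is added. Go straight from precipitation to injection.

1. Prepare calibrators by spiking pooled plasma with both analytes across the expected ranges. Include an unspiked portion, because the pool already contains them, and process these alongside the specimens.
2. Combine 50 µL of plasma, 50 µL of 0.2 M phosphate at pH 7.4 and 5 µL of 0.25 M tris(2-carboxyethyl)phosphine. Allow 15 minutes, so that disulfide-bound forms count towards the total.
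3. Add 10 µL of 0.1 M CMQT and allow five minutes, which is enough for free thiols.
4. Add 10 µL of 3 M perchloric acid to precipitate proteins that would foul the column.
5. Centrifuge right away at 12,000 × g for ten minutes at 4 °C. Extra standing time would bring no benefit for these analytes.
6. Inject the supernatant onto C18, using 0.1 M trichloroacetic acid at pH 1.7 with acetonitrile rising from 11% to 40% in eight minutes. Monitor 355 nm, where the derivatives absorb. Any HPPTCA peak that develops in waiting vials elutes ahead of the aminothiols and can be left unreported.
7. Subtract the pool's signal from the calibrator heights and read the specimens against the resulting lines. Check accuracy as percentage recovery, 100 × (spiked result − unspiked result) / added concentration, and release the results that afternoon.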